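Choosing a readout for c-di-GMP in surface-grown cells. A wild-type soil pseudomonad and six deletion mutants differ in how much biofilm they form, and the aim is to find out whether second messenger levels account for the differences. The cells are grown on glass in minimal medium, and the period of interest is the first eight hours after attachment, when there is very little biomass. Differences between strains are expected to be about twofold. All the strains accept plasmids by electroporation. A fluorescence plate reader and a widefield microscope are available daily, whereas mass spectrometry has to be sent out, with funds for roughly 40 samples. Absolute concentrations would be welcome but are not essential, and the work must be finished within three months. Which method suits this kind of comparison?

Use a plasmid-borne fluorescent reporter on the widefield microscope, since single-cell imaging can resolve twofold differences with too little biomass for a plate reader or extraction.

The usual choice is the FleQ-dependent cdrA promoter driving unstable GFP, with a constitutive red protein to correct for copy number and growth. First confirm that it responds in your isolate by overexpressing a diguanylate cyclase and a phosphodiesterase. Strong reporter expression may itself alter clustering, so compare each strain on glass with a red-only version, brightest first, and trust readings only where clustering matches. Then image a few hundred cells per strain hourly in glass-bottom wells, on three separate days, treating days as replicates.

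If your deletions affect FleQ or FleN, or you need changes within minutes, choose a direct biosensor such as cdGreen2.

Spend the mass spectrometry on validation: seven strains in triplicate, pooled from large glass surfaces at eight hours and normalized to protein. Send a pilot early to check sensitivity.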